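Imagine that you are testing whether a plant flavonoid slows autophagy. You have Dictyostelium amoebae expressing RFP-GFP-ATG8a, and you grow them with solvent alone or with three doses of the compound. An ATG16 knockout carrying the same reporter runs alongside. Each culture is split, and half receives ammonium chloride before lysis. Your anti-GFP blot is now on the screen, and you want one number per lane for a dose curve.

Many of you will look straight at 27 kDa, because you learned that autophagy releases free GFP. But this reporter can shed ATG8a while its two fluorescent proteins stay attached to each other. In ammonium chloride, the product that builds up can be RFP-GFP, at about 54 kDa, with no detectable free GFP. Measure at 27 kDa and your curve could lie flat at zero, however well the compound works.

So work out the sizes from your construct, and look at everything from 20 to 100 kDa. The whole reporter runs near 70 kDa. The joined product should bind GFP and RFP antibodies, but not an ATG8a antibody. Subtract background from both anti-GFP bands, then divide the 54 kDa signal by their sum. Plot that fraction against dose for the ammonium chloride lanes. It is a comparative index, so please don't call it a rate.

This pattern is known from just one construct and treatment, which is why you ran the knockout. The band you score must weaken there. If free GFP appears and also passes that test, add it above and below the division line.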